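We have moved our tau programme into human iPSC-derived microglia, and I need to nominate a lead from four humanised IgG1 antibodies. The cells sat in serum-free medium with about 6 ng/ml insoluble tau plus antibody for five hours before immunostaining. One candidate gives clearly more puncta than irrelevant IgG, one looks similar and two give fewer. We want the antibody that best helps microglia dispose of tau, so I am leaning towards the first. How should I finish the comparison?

Hold the nomination, because your two dim candidates may be the better ones. Puncta show what has been taken up and has not yet been degraded. In primary mouse microglia under similar conditions, IgG1 that engages Fcγ receptors can roughly halve staining. Preventing engagement roughly doubles it relative to control, apparently because complexes keep entering but are cleared poorly. That evidence is narrow, and other cells and isotypes can behave differently, so establish the direction in your human cells.

1. Run a time course and pick an endpoint with control tau well above background. Even an early endpoint may include degradation.

2. Premix tau with 0.01–10 µg/ml antibody for 30–45 minutes at 37°C. Include matched human IgG1, tau-only and untreated wells in three differentiations.

3. Most importantly, pair each candidate with an effectorless version carrying identical variable domains, or pretreat for 1.5 hours with titrated blockers of human Fcγ receptors. A rebound, possibly above control, supports Fc-dependent lowering and argues against the candidate hiding tau from your stain.

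4. Stain with a rabbit antibody against a distant epitope. Measure S as above-background tau spot area per viable cell.

5. Calculate R = S(candidate)/S(isotype) within each differentiation and dose.

6. Titrate bafilomycin A1 from one hour before exposure, with and without antibody. Restored staining implicates lysosomes, but basal degradation is inhibited too, so this gives no clean uptake score.

7. Confirm delivery to acidic compartments with pHrodo-labelled antibody, including wells without tau because free antibody also enters. Measure tau loss from the medium if you need to assess uptake itself.

If these controls support clearance, nominate the candidate with the largest consistent 1 − R across doses. If they do not, staining alone cannot choose your lead. Even confirmed epitope loss does not prove complete degradation or benefit in patients.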